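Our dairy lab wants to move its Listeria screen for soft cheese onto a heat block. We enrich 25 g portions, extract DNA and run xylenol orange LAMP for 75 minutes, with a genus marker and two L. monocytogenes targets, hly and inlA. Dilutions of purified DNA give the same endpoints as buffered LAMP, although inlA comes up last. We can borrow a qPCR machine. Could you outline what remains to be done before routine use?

The essential job is to test each primer set in cheese. Xylenol orange goes yellow only when the pH falls from about 8.5 to below 6.7, and weak amplification can leave it unchanged. One set can suffer this in food extracts despite performing perfectly on purified DNA. Your slow inlA set deserves particular attention.

1. Spike replicate portions of Listeria-free cheese with 1, 10, 100, 1,000 and 10,000 CFU of a control strain carrying all three targets. Include unspiked portions, and enrich and extract normally.

2. Record the colour for each target, then run those reactions on a gel, opening them away from the setup area. Test the same extracts by qPCR.

3. Compare the three readouts. A ladder without yellow means the dye missed real product. A positive by qPCR alone points to poorer amplification. Flag every target whose colour limit is worse than the reference.

4. For flagged targets, try 90 minutes and titrate the dye from 0.03 to 0.12 mM. Use weak positives, because those are what excess dye obscures. Neither change is a guaranteed fix, so repeat the spiked series and the negative controls afterwards.

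5. Run routine samples by both methods. For each target, sensitivity is the number positive by both divided by all qPCR positives. Give a confidence interval, since a nonsignificant difference among a few positives does not show equivalence.

6. Once in service, whenever the genus marker is positive, retest colour-negative targets that are flagged or still unvalidated by qPCR or buffered LAMP. A gel can expose hidden product, but an empty lane is less conclusive. Without a retest, report "not detected by colour, unconfirmed".

There is too little evidence to predict the size of any loss in cheese, so let your spiked series decide. Targets that match qPCR there need no routine confirmation.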